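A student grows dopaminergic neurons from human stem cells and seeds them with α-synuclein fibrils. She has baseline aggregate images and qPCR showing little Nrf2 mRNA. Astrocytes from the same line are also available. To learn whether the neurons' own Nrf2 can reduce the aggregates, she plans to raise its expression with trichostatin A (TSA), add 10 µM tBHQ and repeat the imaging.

Aggregate staining reflects everything a drug does to a neuron, including any stress it causes while activating Nrf2.

**1. If Nrf2 targets rise but aggregates persist, has Nrf2 failed?**

It may not have. In mouse cortical neurons, tBHQ after TSA can induce targets without lowering α-synuclein, whereas CDDO-TFEA after TSA lowers it. Oxidative stress from tBHQ is the suspected, unproven reason.

**2. How should she select her compound?**

She should treat astrocytes and astrocyte-free neurons separately for 8 hours with 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA. Astrocyte Srxn1 reports activation, which repressed neurons cannot show. Neuronal Jun and survival at 24–48 hours report harm. Comparing doses at equal Srxn1 induction, she keeps an effective one that neither raises Jun nor kills cells.

**3. Can she simply adopt 250 nM CDDO-TFEA from mouse work?**

No, because it is still an electrophile, and human dopaminergic neurons need their own validation. She must confirm its safe window, check that TSA raises Nrf2 mRNA, and show that any reduction requires both drugs and intact Nrf2.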